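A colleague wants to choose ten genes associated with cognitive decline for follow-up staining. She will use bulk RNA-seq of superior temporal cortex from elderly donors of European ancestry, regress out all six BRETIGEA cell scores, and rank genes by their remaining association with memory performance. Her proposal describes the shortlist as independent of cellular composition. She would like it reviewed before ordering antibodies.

The claim of independence needs revising before any money is spent. In elderly temporal cortex, five of these marker sets hang together, with median correlations around 0.4–0.8. The oligodendrocyte progenitor (OPC) set manages only about 0.1, and its estimates shift with marker choice. A gene could survive regression on that score and still reflect OPC abundance.

I recommend ranking genes after adjustment for astrocytes, microglia, neurons, endothelial cells and oligodendrocytes. Whether this yields a better shortlist is untested, but it avoids relying on a poor measurement. The proposal should say that OPC differences are not modelled.

To justify a sixth score, she needs two results. First, the median pairwise Pearson correlation among the top 100 OPC markers should reach roughly 0.4 and clearly exceed that of expression-matched random genes. Second, across 100 reruns using 25 random markers from each type's top 250, OPC estimates should correlate between runs about as well as the others do. Without both, she should order antibodies from the five-type ranking.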